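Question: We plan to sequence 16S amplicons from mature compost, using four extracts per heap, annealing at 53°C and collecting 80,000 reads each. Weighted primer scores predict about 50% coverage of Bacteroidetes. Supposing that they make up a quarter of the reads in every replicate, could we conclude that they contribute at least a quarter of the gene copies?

Best answer: Your "at least" assumes that you know which way a selective process shifts a proportion. Methods that recover sequences unevenly repeat their errors at any depth. Short-read genome drafts, by a different mechanism, keep losing transfer RNA genes in repeats however many reads are added. With percentages, such losses also raise everyone else's share. If other compost bacteria amplify worse than your Bacteroidetes, your supposed floor is an overestimate.

Predicted coverage doesn't reliably give the direction of bias. In soil, a poorly covered phylum can be overrepresented, and compost may behave similarly. Run qPCR for total bacteria, Bacteroidetes and the dominant groups on those same extracts, and look for read shares both above and below the qPCR shares. Compare your weighted scores with plain mismatch counts too, as these may match sequencing better. Meanwhile, claim only "a quarter of reads".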